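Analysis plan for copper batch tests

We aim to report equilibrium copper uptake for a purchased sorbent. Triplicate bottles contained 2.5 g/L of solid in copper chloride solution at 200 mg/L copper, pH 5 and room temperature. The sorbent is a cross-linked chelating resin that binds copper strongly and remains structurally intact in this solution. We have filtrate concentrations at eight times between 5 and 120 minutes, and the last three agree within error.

The usual analysis takes the first sustained plateau as equilibrium and fits a rising curve, which can mislead when a sorbent transforms and releases metal. ZIF-8, for example, can end up some 20–25% below its repeatable 30-minute copper uptake, even when present in excess. Experience with that effect is mixed across laboratories, so anyone using such a solid should check with a day-long time course. Our resin stays intact and binds copper strongly, so that cause is absent and we will use the standard analysis.

We will calculate q = (C₀ − Cₜ)V/m for each bottle, where C₀ and Cₜ are the starting and sampled concentrations, V is liquid volume and m is initial resin mass. After plotting the data as usual, we will average each bottle's last three values and report the mean and standard deviation across bottles.

We will then fit t/q = 1/(kqₑ²) + t/qₑ to estimate the pseudo-second-order rate constant k, inspect the residuals, and compare the fitted equilibrium uptake qₑ with the measured plateau. The report will state dose, starting concentration, pH and contact time.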